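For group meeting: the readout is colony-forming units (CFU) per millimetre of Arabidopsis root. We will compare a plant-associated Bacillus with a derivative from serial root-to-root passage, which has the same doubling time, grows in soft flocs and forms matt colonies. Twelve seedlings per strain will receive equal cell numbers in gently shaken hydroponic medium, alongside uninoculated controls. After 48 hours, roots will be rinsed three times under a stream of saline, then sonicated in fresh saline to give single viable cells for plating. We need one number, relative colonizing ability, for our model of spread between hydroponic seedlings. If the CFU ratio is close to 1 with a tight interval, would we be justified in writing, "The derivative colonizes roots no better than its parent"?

A ratio near 1 supports that sentence only if a better colonizer would have given a higher count. Flocs could hide cells by plating as single colonies, but your sonication yields single viable cells, which removes that concern. Equal inocula and doubling times rule out a simple head start or growth advantage, and the uninoculated controls cover contamination.

Next I would ask how much room a root offers. At roughly 0.1 mm across, each millimetre has about 0.3 square millimetres of surface, enough for around 100,000 cells in one layer. Biofilms can be thicker, but space and exudate still limit them. Even if only 100 cells attach per millimetre, ten doublings would supply that layer, taking 20 hours at an assumed two hours each. A tenfold advantage in attachment is worth just over three doublings, or about seven hours. Both strains could therefore reach the same ceiling well before 48 hours, and a tight interval would merely measure that ceiling precisely. Yet faster establishment is just what root-to-root passage could favour, and it would matter greatly for spread.

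Then there is what the rinse leaves behind. A stream of saline probably exerts much more shear than gentle shaking. Soft flocs could stay on a root in culture, and seed its neighbours, but wash away during harvest. Matt colonies suggest altered matrix without showing that it holds firmly. Sonication cannot recover cells already discarded, so this loss could also conceal an advantage.

Neither effect has been measured, but either could make different colonizers look equal, so you would not be justified in writing that sentence. You could write, "The strains had similar rinse-resistant CFU per millimetre after 48 hours." For the model, I would make two changes. Sample several early times, such as 2, 6 and 12 hours, and replace the stream with gentle dips in saline before sonicating. Then use the ratio of accumulation rates, while counts are still rising, as your relative colonizing ability.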